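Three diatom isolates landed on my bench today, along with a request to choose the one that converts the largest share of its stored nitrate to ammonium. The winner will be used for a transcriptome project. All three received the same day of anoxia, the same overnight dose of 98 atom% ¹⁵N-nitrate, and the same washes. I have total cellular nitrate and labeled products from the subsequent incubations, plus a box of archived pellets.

I cannot rank these yet. Identical handling does not ensure identical labeling, because diatoms empty their stores at different speeds. An isolate that retained old nitrate might be only half labeled after refilling. Even with complete conversion, it would appear to yield 50% and lose to a fully labeled isolate converting 70%. Dividing labeled ammonium by total nitrate consumed could simply select the culture that starved fastest.

The pellets can settle this. I need three or more per isolate and loading batch, frozen after washing at the start of incubation. I'll break them open with freeze-thaw cycles and allow for nitrate in the residual water. On the same extracts, I'll determine total nitrate and ¹⁵N-nitrate. The latter requires nitrite removal, cadmium reduction, conversion to N₂ with sulfamic acid, and isotope ratio mass spectrometry. Labeled nitrate divided by total nitrate gives each batch its own f.

My ranking statistic will be the rise in excess ¹⁵N-ammonium divided by (f × the fall in total stored nitrate). Its error must include the error in f, and I'll call a tie where the isolates cannot be distinguished.

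I'll treat nitrite and N₂ likewise, counting excess ²⁹N₂ once and excess ³⁰N₂ twice, and total the three yields before calling any isolate leaky. Substantial nitrite or gas would make me check for bacteria before we sequence anything.

Next come the checks. Product accumulation should track nitrate loss, and a total significantly above 100% means something is wrong. Any uptake of external nitrate could shift f, in which case I need it from later pellets too.

If the starting pellets are unusable, I'll list yields based on 98 atom% as minimums and vary f separately for each isolate. Too little is known to borrow a value. If the order changes across that range, I'll repeat the incubation before recommending a winner.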